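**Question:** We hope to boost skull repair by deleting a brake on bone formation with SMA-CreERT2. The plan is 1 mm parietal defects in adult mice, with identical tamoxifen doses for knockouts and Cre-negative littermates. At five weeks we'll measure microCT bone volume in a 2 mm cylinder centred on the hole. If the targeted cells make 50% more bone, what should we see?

**Best answer:** People will warn you that tamoxifen itself affects bone, but both groups get the same doses, so that is controlled.

I'd look at how much of your sample can respond. When a responsive minority is pooled with an unchanged majority, a strong effect comes out faint. Kidney cells lacking Rac1, for instance, have excess activity of the contraction regulator RhoA just before division, yet an extract of the whole culture can look normal because most cells are at other stages.

Your unchanged majority is old bone plus bone from untargeted cells. Expect a rise of only several percent, easily lost among mice and mistaken for failure.

The specific trouble is that roughly 60% of new bone grows along the dura, where SMA-CreERT2 hardly acts. Your 50% gain becomes 20% of new bone, even before old bone is counted. Confirm the driver's reach in injured reporter mice. Then cut sagittal sections through the defect centre, use the cement line to exclude old bone, and trace the outer surface, leading edge and dural surface separately. Prespecify new bone area at the recombined sites as your primary outcome.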